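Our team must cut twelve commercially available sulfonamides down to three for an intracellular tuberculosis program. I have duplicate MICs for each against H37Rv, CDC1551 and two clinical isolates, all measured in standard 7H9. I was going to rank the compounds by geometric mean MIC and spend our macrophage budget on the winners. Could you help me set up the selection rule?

A sulfonamide MIC depends on whether the bacterium can recycle methylfolate in the test medium. M. tuberculosis uses MetH, which needs vitamin B12, or MetE, which B12 represses. Your broth lacks B12, while host cells appear to supply it. MetH-defective strains such as CDC1551 can therefore be around a hundred times more susceptible than your table suggests. Complete the table before ranking.

Start by inspecting metH in all four strains for truncations. Keep H37Rv as the intact reference, and borrow a matched complemented control if you can.

Retest in 4.7 g/L 7H9, 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol. Use three arms: no supplement, B12, and B12 with 1 mM L-methionine. Using sulfamethoxazole first, confirm the effect in this base, beginning with 1 µM light-protected cyanocobalamin and titrating until the MIC is stable.

Dilute the compounds twofold across approximately 0.03–64 µg/mL, add about 10,000 washed cells per well, and score with MTT after seven days at 37°C. Discard any MIC whose matching drug-free control fails, because B12 alone can deprive defective strains of methionine.

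Divide each unsupplemented MIC by its B12 counterpart. Large ratios should track defective MetH, and a shift that persists with methionine points beyond simple starvation.

Now rank on the B12 values, keeping the genotypes separate. Averaging them would let a hypersensitive strain flatter a compound. For a general program, choose on MetH-intact activity, and record compounds active only against defective strains as narrower candidates.

Before finalizing, count colonies of both genotypes from treated and untreated macrophages at 0 and 72 hours, with ordinary 10% fetal bovine serum supplying B12. This check matters because the evidence rests on few strains, and folate trapping is inferred in tuberculosis. Your shortlist will justify further laboratory work, but it will not establish clinical efficacy.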